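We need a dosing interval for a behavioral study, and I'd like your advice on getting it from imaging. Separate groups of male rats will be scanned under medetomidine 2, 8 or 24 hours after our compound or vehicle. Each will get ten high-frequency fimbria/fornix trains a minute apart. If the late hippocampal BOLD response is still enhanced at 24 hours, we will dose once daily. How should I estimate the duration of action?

Most people would plot drug minus vehicle against time and read off where it fades. However, male rats stimulated this way under medetomidine give either a brief or a prolonged first hippocampal response, and prolonged sessions have larger late responses too. A few extra in your 24-hour drug group could make a spent compound look active.

Before drawing that curve, overlay the stimulated-side dorsal hippocampal traces, each normalized to its starting baseline. With group codes hidden, classify each by whether it recovers before train two. Report counts for all six groups. Compute 100 × (signal / baseline − 1) against the 12 seconds preceding each train, and average trains five to ten.

Pool if there is one pattern, or if the classes closely match in vehicle rats. Otherwise, build the curve within one class and show the pooled curve too. The restricted curve isn't necessarily truer, since it loses sessions and the compound might itself shift the pattern. Choose daily dosing if both support an effect at 24 hours. If they conflict, add sessions at that time before committing.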